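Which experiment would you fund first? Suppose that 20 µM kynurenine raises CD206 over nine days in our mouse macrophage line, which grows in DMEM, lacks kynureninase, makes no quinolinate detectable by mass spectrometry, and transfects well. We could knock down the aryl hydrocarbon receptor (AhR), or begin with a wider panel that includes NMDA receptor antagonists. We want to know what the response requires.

A slow response to a metabolite raises the possibility that cells are making the true signal from it. Ordinary macrophages do this with kynurenine, producing quinolinate, which probably raises CD206 through NMDA receptors, Foxo1 and PPARγ. Normally I would have you block that conversion and try bypassing it before testing AhR.

That explanation requires quinolinate production, though, and your line lacks both a necessary enzyme and the product. A response in those cells points to direct signaling or another metabolic branch, and AhR is a sensible first candidate.

Fund the knockdown. Use two independent targeting reagents and a nontargeting control, confirm that AhR stays depleted, and compare kynurenine with vehicle on day nine. Loss of the response would show that it requires AhR.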